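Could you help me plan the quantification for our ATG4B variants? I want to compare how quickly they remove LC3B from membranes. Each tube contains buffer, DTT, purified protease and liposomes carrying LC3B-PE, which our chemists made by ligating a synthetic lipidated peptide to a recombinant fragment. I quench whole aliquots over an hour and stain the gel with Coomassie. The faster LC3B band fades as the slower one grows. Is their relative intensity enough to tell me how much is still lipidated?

Yes, you can quantify the whole aliquots. The fast band becomes ambiguous when ATG7 and ATP are present, because they generate soluble AMPylated LC3B that can run alongside the lipidated form. Such reactions call for pelleting the liposomes and a no-ATG3 control. Your substrate was made chemically and has never met ATG7 or ATP, so there is no source of that intermediate. I would proceed as follows.

1. Use one substrate batch and the same protease concentration for every variant. Include wild-type ATG4B as the reference and a tube without protease to check substrate stability.

2. Take a starting sample before adding enzyme. Withdraw equal aliquots afterward, spacing the early ones closely, and immediately heat them in SDS sample buffer so that cleavage stops at the recorded time.

3. Run equal volumes on a gel that separates the two bands cleanly. Include a substrate dilution series to confirm that the staining is within its linear range.

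4. Subtract local background from each band. Calculate percent still lipidated as 100 × fast band / (fast band + slow band). Check that the summed signal stays roughly constant, since a decline could indicate uneven loading, protein loss or unequal staining.

5. Plot that percentage against time and fit the early, approximately straight portion. If a variant has used much of the substrate by the first sample, repeat with earlier sampling.

6. Repeat with independently assembled reactions, and report each initial rate relative to wild type, together with its variability.

If the curves level off above zero, consider whether some LC3B-PE faces the inside of the liposomes, where the protease cannot reach it. Using one batch keeps that share the same across variants. The protected material is still lipidated, so the band ratio remains the right measure.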